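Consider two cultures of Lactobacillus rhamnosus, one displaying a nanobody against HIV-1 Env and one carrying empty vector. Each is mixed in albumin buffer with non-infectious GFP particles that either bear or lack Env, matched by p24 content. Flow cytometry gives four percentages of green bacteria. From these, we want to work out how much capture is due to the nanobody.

A bacterium turns green through nanobody capture, C, or other adhesion, A. Approximately, display signal equals C + A(Env-bearing). Subtracting the Env-deleted signal leaves C + A(Env-bearing) − A(Env-deleted), which equals C only if both particles adhere equally. Env-deleted particles can adhere more, probably through producer-cell glycoproteins engaging lectins, so C is underestimated.

Lectins call for a competing sugar. Include 50 mM methyl-α-D-mannopyranoside during binding, expecting roughly fivefold less Env-deleted adhesion with capture intact. Evidence is limited, so verify against sugar-free tubes. Finally, cancel A(Env-bearing) by subtracting the empty-vector signal obtained with Env-bearing particles.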